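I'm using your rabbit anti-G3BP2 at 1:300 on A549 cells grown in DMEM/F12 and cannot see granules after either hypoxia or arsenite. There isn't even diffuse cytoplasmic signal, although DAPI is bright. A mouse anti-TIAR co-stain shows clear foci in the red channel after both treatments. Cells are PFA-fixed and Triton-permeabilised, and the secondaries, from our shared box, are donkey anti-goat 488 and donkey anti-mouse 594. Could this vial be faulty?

The vial is probably fine, because the secondaries you list don't include an anti-rabbit. Donkey anti-goat 488 won't recognise the rabbit G3BP2 primary, which explains why even the diffuse cytoplasmic signal is missing. Your anti-mouse 594 matches the TIAR antibody, and those foci show that the treatments and permeabilisation worked.

Swap in a cross-adsorbed donkey anti-rabbit 488 at 1:500 to 1:1,000 for an hour at room temperature in the dark, keeping the primary at 1:300. Check the full label on the tube, since goat anti-rabbit and donkey anti-goat are easily confused in a shared box. You should see diffuse cytoplasmic staining in untreated cells and foci overlapping TIAR after arsenite. Include a coverslip without the rabbit primary to check background and bleed-through.

You may not need new cells. If your coverslips are unmounted or in non-setting mountant, ease them off in PBS, wash three times, reblock for 30 minutes and add the correct secondary. The primary should still be bound, although repeating that incubation improves your chances. Try an arsenite coverslip first, as it's easier to replace than a hypoxic one. With hardened mountant, spare fixed coverslips are the easier route.

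If the channel stays blank with a confirmed anti-rabbit secondary, test that secondary with a rabbit primary you know works, which also checks the 488 imaging settings. If that control is bright, try the G3BP2 at 1:100 overnight at 4 °C on arsenite-treated cells. Only if that fails would I suspect the vial and compare it with a fresh aliquot.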